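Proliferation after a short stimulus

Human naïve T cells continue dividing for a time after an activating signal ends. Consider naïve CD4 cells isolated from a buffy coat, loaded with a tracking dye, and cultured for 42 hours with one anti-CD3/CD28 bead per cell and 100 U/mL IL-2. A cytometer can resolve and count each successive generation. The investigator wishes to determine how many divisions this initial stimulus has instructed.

Activated cells secrete IL-2 in amounts that depend on donor and density, which makes blocking it sensible. Blockade alone, however, causes so much death that the late plateau cannot be estimated dependably. The culture therefore needs IL-2 and its blockers together.

After removing the beads, wash twice and take a baseline count. Resuspend in complete medium with anti-IL-2 (MQ1-17H12, 5 µg/mL), the CD25 antibody basiliximab (1 µg/mL), and IL-2 (31.6 U/mL). The cytokine exceeds neutralizing capacity about threefold. Nevertheless, survival improves while division ends on essentially the same schedule. Signaling through the receptor's beta and gamma chains is a possible but unproven explanation.

On each of the next four days, convert the absolute live count N_i in generation i to a cohort number, C_i = N_i/2^i. The maximum of Σ(i × C_i)/ΣC_i over time measures the burst.

Because the concentrations originate from a single laboratory, verify them against wells given only antibodies. Supplemented wells should retain a larger ΣC_i while showing the same mean wherever both are measurable. A higher mean calls for less IL-2.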